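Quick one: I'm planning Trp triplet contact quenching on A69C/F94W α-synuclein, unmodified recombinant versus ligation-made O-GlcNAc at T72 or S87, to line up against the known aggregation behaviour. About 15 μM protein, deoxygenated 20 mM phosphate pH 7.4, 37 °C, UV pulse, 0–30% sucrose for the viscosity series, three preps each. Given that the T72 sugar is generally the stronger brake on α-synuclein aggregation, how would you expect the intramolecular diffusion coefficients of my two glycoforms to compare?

Let's follow the quencher first. Ligation-made synuclein is usually desulfurised to turn junction cysteines into alanines, and an exposed Cys69 would go with them. We need it protected or introduced after that step, and still reduced in the cuvette. A route designed for A69C should allow for this, and intact mass plus a free-thiol assay will confirm it.

Next we excite Trp94. Its triplet can meet Cys69, decay unaided, or meet oxygen or another chain. At 15 μM, encounters between chains contribute little, and deoxygenation handles oxygen provided we include the sucrose solutions. We then plot lifetime against viscosity. The intercept gives the reaction-limited rate, reflecting compactness, and the slope gives the diffusion-limited rate. We need a separate distance distribution for each glycoform to convert that to D, or expansion could pass for slower motion.

Could the probes themselves reorder aggregation? They might shift absolute rates, but all three proteins share these modest substitutions. They would have to interact with one sugar strongly enough to reverse the site difference, which seems unlikely with the cysteine reduced.

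Finally, we connect D to aggregation. A chain that reconfigures faster is more likely to escape an encounter before it becomes a stable oligomer. A sugar can also obstruct later fibril packing, so inhibition need not always mean faster motion.

We should therefore expect the T72 glycoform to have the higher intramolecular diffusion coefficient, probably with a more expanded chain. S87 should be lower, and need not exceed unmodified protein, since its weaker brake could act later in assembly.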